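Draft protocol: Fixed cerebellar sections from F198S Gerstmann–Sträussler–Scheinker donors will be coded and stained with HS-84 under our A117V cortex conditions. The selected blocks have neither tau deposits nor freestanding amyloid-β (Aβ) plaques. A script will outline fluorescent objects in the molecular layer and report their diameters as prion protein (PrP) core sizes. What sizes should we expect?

Comments: This carries a recognition reagent from one form of a protein to another. Since binding needs a particular local structure, a changed form can vanish from the readout. Immunoblots offer an example: an antibody against a receptor's HA tag can show the immature receptor clearly and, for reasons unknown, miss the dominant mature one.

The F198S core could be your mature receptor. If so, cores would disappear from the size distribution, leaving whatever else fluoresces to be measured under their name.

Although HS-84 and pFTAA label A117V plaques, they can fail on real F198S cerebellar cores and stain the material around them. This is probably Aβ, which can form rims even without freestanding plaques. True cores average roughly 30 µm across, but your script may return wider rings, fragments or nothing. Revise as follows.

1. Outline cores with thioflavin S, omitting formic acid from those sections.
2. Confirm them on adjacent sections with a mid-region PrP antibody. Do not size them from that stain, which includes diffuse deposits.
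3. Immunostain every donor for Aβ, and trim Aβ rims from the thioflavin masks before recording diameters.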